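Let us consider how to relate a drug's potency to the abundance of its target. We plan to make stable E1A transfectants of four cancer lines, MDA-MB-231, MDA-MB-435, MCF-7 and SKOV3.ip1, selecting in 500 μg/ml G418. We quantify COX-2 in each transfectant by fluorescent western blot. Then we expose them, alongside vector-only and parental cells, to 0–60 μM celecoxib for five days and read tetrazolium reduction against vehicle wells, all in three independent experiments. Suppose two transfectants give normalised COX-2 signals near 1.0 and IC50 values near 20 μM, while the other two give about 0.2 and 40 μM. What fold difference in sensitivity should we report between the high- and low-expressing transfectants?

The obvious calculation is 40 μM divided by 20 μM, which makes the high-expressing transfectants twice as sensitive, since they need half as much celecoxib to halve the tetrazolium signal.

We might wonder whether E1A itself shifts COX-2 expression and so puts lines in the wrong group. That would matter if we had classified the parental lines and assumed that their transfectants kept the same levels. Here, however, we measured COX-2 in the very transfectants whose IC50 values we are comparing, so any shift is already included in the signals of 1.0 and 0.2. The vector-only and parental cells tell us separately whether E1A changes sensitivity within each line, and their values do not enter this ratio.

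The straightforward reading therefore holds. We report that the transfectants with about fivefold more COX-2 are about twofold more sensitive to celecoxib, with IC50 values near 20 μM against 40 μM, and we give the uncertainty from our three independent experiments.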